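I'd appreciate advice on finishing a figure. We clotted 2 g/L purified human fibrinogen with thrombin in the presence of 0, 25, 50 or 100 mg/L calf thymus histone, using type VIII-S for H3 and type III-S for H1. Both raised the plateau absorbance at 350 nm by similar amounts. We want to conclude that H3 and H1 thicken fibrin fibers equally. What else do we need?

Above all, you need clots made with recombinant or individually purified H3. Type III-S should be mainly H1, but expect VIII-S to be dominated by H4 and H2 variants, with H3 a minor ingredient.

1. Relabel the VIII-S curves as mixed core histones, keeping mg/L and adding the lot number.
2. Analyze the lot by tryptic LC-MS/MS, pooling variants by family and counting shared peptides once. Low H3 does not imply failed digestion. The expected composition is thinly documented, so your result overrides it.
3. Check against purified standards by 15% SDS-PAGE or quantitative immunoblot, because short H3 peptides get missed.
4. Only then quote H3 in µM, as its measured mass fraction × total mg/L ÷ 15.3.
5. Examine clots with and without histones by electron microscopy before claiming thicker fibers.

Your matching plateaus reveal nothing about what either bottle contains. VIII-S may raise turbidity as much as the H1 fraction or much less, and may thicken or thin fibers, for reasons still untested.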